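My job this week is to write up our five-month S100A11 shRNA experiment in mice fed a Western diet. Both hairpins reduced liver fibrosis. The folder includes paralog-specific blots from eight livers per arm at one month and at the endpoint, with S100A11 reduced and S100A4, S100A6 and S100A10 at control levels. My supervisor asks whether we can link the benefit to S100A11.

I would hesitate if prolonged knockdown had also lowered S100A10 protein, which can escape qPCR and short cultures, inflate fibrosis benefits and possibly mask tumor protection. I would then need an S100A10-only group, because labs' steatosis findings conflict. The depletion may not occur everywhere, so each model needs checking.

Our blots already answer this. S100A10 held steady in the treated livers, early and late, so no extra group is needed. I will compare each hairpin with controls as usual and report that lowering S100A11 reduced fibrosis in this model.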